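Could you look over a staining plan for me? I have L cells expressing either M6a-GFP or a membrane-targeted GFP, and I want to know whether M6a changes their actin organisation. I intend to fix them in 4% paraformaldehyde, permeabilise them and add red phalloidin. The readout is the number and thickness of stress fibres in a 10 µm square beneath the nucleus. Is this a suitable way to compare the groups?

A stain reveals a structure only as far as its target extends. In L cells overexpressing M6a, phalloidin misses the outer parts of the thin surface tubules, probably because there is little filamentous actin there. Someone measuring those tubules would therefore need to trace the GFP tag. Your square lies beneath the nucleus, however, and the objects you are measuring are actin bundles, which are exactly what phalloidin binds. Tubule tips contribute nothing to either readout.

Fix, permeabilise and stain the two groups side by side. Use the green channel to choose cells with comparable expression before looking at their actin. Take confocal images near the bottom of each cell, keeping the acquisition settings constant and the brightest fibres below saturation. Position the square by the same rule every time, and have the fibres counted and their widths measured with the group names hidden. Repeat this over independent transfections, treating each transfection as a replicate.

Go ahead with red phalloidin on fixed cells, as you planned.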